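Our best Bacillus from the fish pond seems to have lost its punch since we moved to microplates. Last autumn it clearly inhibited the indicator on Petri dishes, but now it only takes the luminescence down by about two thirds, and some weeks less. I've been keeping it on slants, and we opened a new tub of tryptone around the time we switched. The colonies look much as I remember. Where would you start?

I'd start with the format, since a well gives the producer less agar and air, and a clear halo needn't mean a dark well. Run the old Petri assay beside the microplate, using the same cultures and medium. Include a nonproducer, since competition alone can dim the signal.

- If only the dish works well, give the producer another day or two before adding the indicator, use a breathable seal, and try a tenfold lighter indicator inoculum. If you add the indicator in agar, try broth first, since poorly diffusing compounds can leave a glowing rim of survivors.
- If both are weak, compare the slant with a frozen stock or your oldest slant. Subcultured Bacillus can lose production without looking different.
- If the older stock is weak too, try the old tryptone or another lot.

If you have no early stock, screen about ten colonies from the slant. Freeze the best in 20% glycerol at minus 80 °C and streak from that weekly.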